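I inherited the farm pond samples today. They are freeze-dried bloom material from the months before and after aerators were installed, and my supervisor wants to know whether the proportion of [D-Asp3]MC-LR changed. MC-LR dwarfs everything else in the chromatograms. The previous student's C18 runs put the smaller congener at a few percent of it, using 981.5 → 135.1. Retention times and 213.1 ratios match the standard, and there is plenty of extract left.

Before comparing months, I need to know what that small peak contains. With so much MC-LR, there could be dmAdda isomers, which have lost a methyl from the Adda backbone. They can sit under my analyte and make both recorded fragments, so those matches settle little. At similar response, one part isomer to four parts analyte would add 25%.

I'll reinject, quantifying on 981.5 → 539.3 and qualifying on 375.2, since that pair places the missing methyl correctly. I'll add 599.4 and watch the counterparts 14 Da away, at 553.3, 361.2 and 585.3. Those three rising together under my peak would indicate dmAdda.

[Dha7]MC-LR also gives 539.3, so I must confirm separation from where it runs, roughly alongside MC-LR. The weaker ions also need their own quantitation limits.

Then I'll calculate each pond extract from 539.3, 375.2 and 135.1 separately. The first two should agree, with any surplus on 135.1 suggesting isomers. Their prevalence is poorly known, so I need this check on my own setup. Meanwhile, I'll relabel the old numbers as summed isomers.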